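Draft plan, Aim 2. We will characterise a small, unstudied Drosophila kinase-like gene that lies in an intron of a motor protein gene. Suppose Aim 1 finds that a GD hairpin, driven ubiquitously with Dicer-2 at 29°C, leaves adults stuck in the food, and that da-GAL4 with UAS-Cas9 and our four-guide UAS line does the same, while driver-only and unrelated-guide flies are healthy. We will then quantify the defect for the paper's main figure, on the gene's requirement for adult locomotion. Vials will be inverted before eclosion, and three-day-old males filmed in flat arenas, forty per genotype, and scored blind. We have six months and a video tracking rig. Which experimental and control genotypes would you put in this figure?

Two different perturbations leave adults stuck in the food, and their controls are healthy. That is encouraging, but the gene lies inside a motor protein gene, whose disruption could readily produce the same phenotype. The figure has to attribute the defect to the right gene.

Cas9 with four guides does more than disable a small coding sequence. It repeatedly breaks the host's intron, and repair can produce deletions or inversions that disturb splicing, remove regulatory elements or reach neighbouring exons. Unrelated guides control for Cas9 and general DNA damage, but not for this local injury.

The hairpin should act mainly on mature cytoplasmic RNA, so an intronic target ought to spare the host. That makes the agreement meaningful. However, Dicer-2 also enhances off-target silencing by a long hairpin, and being stuck in food is a common outcome of many kinds of weakness. Two separate artefacts are less likely than one real effect, but cannot be excluded by such a coarse phenotype.

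Rearing at 29°C affects activity, which matched temperatures will handle. Inverting vials should keep weak flies from being fouled with food before filming. Forty males scored blind should be ample for a defect this severe. None of these needs redesigning, and none resolves the attribution.

A rescue would resolve it, because restoring the small gene elsewhere cannot repair a damaged host locus. A genomic transgene would avoid both competition for GAL4 and ubiquitous overexpression. Six months should allow one to be made.

I would show da-GAL4 with Cas9 and the four guides, the same with unrelated guides, and each of those genotypes carrying a guide-resistant genomic rescue that contains no host exons. The hairpin with Dicer-2 and its matched driver control would form a supporting pair. My one precaution would be to put the empty vector at the same landing site in unrescued flies, matching background and eye pigment. I am confident in this design and moderately expect rescue, on which the locomotion claim should depend.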